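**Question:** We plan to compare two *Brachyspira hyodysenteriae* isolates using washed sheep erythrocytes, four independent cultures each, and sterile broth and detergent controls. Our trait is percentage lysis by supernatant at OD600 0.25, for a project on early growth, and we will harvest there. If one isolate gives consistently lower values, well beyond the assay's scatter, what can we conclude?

**Best answer:** People will ask about red cells bursting on their own, but your broth control accounts for that background.

More interesting is that two strains share one sampling point. That misleads when performance under one condition is taken for overall capacity, because a candidate may do its best elsewhere. In this species, an isolate that is weak at 0.25 can match a strong reference at about 0.55, so a general label of "weak" requires the denser test.

Your trait, however, is defined at 0.25. Whatever happens later, the early difference is the quantity you want. Keep the single harvest, calculate 100 × (sample − broth)/(detergent − broth), and conclude that this isolate is less haemolytic than the other at OD600 0.25.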